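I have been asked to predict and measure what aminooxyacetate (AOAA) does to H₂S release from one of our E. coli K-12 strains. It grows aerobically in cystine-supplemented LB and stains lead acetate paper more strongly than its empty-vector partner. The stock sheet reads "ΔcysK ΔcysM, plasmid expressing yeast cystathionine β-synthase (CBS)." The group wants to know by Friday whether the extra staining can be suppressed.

My first expectation is a paler strip. Is there any reason to expect otherwise? Release is production minus consumption, and AOAA can raise it when supposed CBS homologs are really the cysteine synthases CysK and CysM. Those consume sulfide and depend on pyridoxal phosphate, the cofactor AOAA attacks.

Here both genes are deleted, so that sink is absent. The yeast enzyme is a true CBS that can make H₂S. The ordinary prediction stands: AOAA should reduce staining toward the empty-vector level.

I will run it as a standard inhibitor test.

1. I will start replicate cultures of the expression strain and its empty-vector partner at matched density. All will get the same cystine supplement, since the host needs it and sulfur supply affects output. I will keep aeration equal too.

2. I will split each into an untreated tube and one with 50 μM AOAA, and include sterile medium as a blank.

3. I will hang 2% lead acetate strips clear of the liquid for about 20 hours. If the untreated strips saturate, I will shorten the exposure for every tube, because a partial decrease could otherwise be hidden.

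4. I will divide the signal by cell density so that poor growth does not pass for enzyme inhibition, then confirm the differences with methylene blue.

5. I will titrate AOAA, since I do not know what dose this enzyme needs inside these cells. At each dose, subtracting the matching empty-vector signal will estimate the CBS contribution. That matters at higher concentrations, where the host's own sulfide-producing enzymes may also be inhibited.

If the excess over empty vector shrinks with dose while growth holds steady, I will report that AOAA suppresses CBS-dependent H₂S production. The two strains already in the freezer are enough for this job.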